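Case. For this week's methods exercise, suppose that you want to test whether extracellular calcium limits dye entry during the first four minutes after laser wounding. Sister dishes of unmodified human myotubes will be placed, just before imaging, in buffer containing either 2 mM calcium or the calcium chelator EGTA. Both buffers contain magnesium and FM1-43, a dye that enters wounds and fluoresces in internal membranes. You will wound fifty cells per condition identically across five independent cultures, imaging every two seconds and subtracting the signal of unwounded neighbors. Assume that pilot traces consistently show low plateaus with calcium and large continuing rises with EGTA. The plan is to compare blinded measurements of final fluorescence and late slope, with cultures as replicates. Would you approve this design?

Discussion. The comparison depends on fluorescence reflecting dye entry through the wound in the same way in both buffers. That has not been measured directly, so the question is whether EGTA could produce the pilot traces without changing wound entry.

The most plausible route is uptake through intact membrane. As a matter of known cell physiology, removing calcium can open connexin hemichannels, and FM1-43 can pass through some large channels. Cells in EGTA might therefore brighten continuously whether wounded or not. However, unwounded neighbors share that buffer, and their signal is subtracted. An artifact would have to be triggered by wounding, and extra entry triggered by wounding would still answer the question posed, which concerns dye entry and does not specify a resealing mechanism.

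Calcium might instead change the signal obtained from a given amount of dye. FM1-43 is cationic, so fewer competing divalent ions could increase its membrane binding. Magnesium in both buffers should reduce that difference. More decisively, a brightness factor would rescale a plateau without turning it into a continuing rise, and late slope captures that distinction. Calcium-stimulated endocytosis is also a poor explanation, since it would add internal signal in the condition that shows less.

A remaining possibility is that chelation loosens or weakens the myotubes, so that identical laser pulses make larger wounds. Exposure begins only just before imaging, and magnesium supports integrin attachment, leaving little opportunity for general deterioration. A somewhat larger wound that closed normally should also level off. Conversely, contraction in calcium could move a wound out of focus, but that would tend to give erratic traces instead of consistent plateaus.

The ordinary explanation, that calcium restricts entry after injury, accounts for both the size and shape of the difference much better than these alternatives. Sister dishes control for variation between preparations, measurement is blinded, and five cultures are the correct replicates and very probably sufficient for so large an effect.

The design is approved as written, with high confidence.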